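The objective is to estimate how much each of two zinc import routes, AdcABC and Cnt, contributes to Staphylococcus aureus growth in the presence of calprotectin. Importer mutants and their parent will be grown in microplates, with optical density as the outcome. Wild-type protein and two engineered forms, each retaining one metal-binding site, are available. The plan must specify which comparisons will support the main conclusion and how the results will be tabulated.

The main conclusion will rest on wild-type calprotectin. In strain Newman, an adcA mutant grows worse than its parent with the zinc-only form, but shows no detectable defect with wild-type protein or the form retaining only the multi-metal site. Choosing the zinc-only form for its apparent simplicity would thus assign the native protein an effect it does not have in that assay.

1. Cultures will use 38% tryptic soy broth and 62% buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 3 mM CaCl2, 10 mM β-mercaptoethanol), with 1 µM each of added manganese and zinc. The Newman discrepancy is known in this medium at 480 µg/ml protein. Its extension to other doses or strains is not established.

2. The primary experiment will expose the parent and each single mutant to a wild-type dose series that includes zero and 480 µg/ml.

3. A mutant lacking both routes will run alongside them, since normal growth after losing one importer does not rule out a backup function.

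4. Relative growth will be calculated as OD with protein divided by OD of the same strain without protein. The reported effect will be the mutant's relative growth divided by the parent's at each dose.

5. Before any engineered form substitutes for wild type, parent and mutant will be grown in parallel with each protein at a single equal, partly inhibitory dose. A difference in their ratio between proteins will mean that protein choice affects the conclusion. Agreement for one mutant will not be extended to another, because Cnt mutants, unlike the adcA mutant, are impaired with all three proteins.

6. Engineered forms will be used in secondary analyses of which withheld metal matters. Each represents its own metal environment and will occupy its own table column.

Any defect found only with the zinc-only form will be attributed to that form by name, and the abstract will quote the wild-type estimates.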